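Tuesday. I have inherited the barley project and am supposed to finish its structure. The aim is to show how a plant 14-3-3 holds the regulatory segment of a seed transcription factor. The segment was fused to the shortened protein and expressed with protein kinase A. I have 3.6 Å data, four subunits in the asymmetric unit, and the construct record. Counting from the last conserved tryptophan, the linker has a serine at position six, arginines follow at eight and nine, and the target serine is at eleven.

At this resolution, density shows where a chain runs much better than it shows sequence or direction. Pasting in a standard peptide would therefore look convincing even if it were wrong. Serine six has arginines two and three places downstream, so it might be phosphorylated and bind backwards. There is little precedent, and I still favor eleven, but I need to count.

I will calculate maps without peptide and make sure each peak has backbone attached, since it could be sulfate. Then I will locate every nearby conserved tryptophan, including those of symmetry mates. At 3.5 Å per residue, six can reach about 21 Å and eleven about 38 Å, between alpha carbons. If all possible anchors lie beyond 21 Å, six is out. A shorter distance settles nothing, because tethers loop. What would implicate six is continuous density too short for eleven residues.

For each groove, I will note the entry end, refine feasible candidates identically in both directions, and compare omit maps. If they tie, I will model only backbone and phosphate and call the assignment ambiguous. My follow-up construct will have alanine at six, to see whether the density changes.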